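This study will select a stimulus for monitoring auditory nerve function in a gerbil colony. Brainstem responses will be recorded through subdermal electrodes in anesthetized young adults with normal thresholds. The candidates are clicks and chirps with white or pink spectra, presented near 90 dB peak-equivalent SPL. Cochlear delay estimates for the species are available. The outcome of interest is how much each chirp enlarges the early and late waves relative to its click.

Regional amplitudes will be measured for chirps as well as clicks, because time-shifted click responses cannot show a region shrinking. Intense low frequencies also drive the cochlear base, and a chirp probably weakens basal responses by separating that drive from the on-frequency one. We predict that pink weighting will increase this loss without increasing the percentage apical gain, giving less benefit than white even for late waves. This expectation rests on limited human evidence and needs testing in gerbils.

Each pair will share its magnitude spectrum and energy, with chirps based on gerbil delays. We will record in quiet and in spectrally matched highpass noise, using octave-spaced cutoffs across the stimulus range. Subtracting successive responses will give the bands.

Within each band, we will align click and chirp waveforms and integrate absolute amplitude in windows fitted to gerbil latencies. Benefit will be 100 × (chirp − click)/click, with intervals bootstrapped over animals.

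Reliably negative basal values will count against pure synchronization. We will confirm that the band pattern explains the broadband benefit before choosing a stimulus.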